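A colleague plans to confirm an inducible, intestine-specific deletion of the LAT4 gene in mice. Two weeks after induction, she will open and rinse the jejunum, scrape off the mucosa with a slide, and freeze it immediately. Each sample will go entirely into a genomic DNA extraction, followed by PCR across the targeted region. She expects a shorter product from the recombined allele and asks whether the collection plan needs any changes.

Scraped mouse mucosa is a concern when LAT4 is headed for a Western blot. The protein can be too degraded in that material to quantify, which also rules out measuring its phosphorylation on the blot. For that purpose, the default is to wash the intestine and release villi with cold EDTA, using protease and phosphatase inhibitors.

Her samples, however, supply only DNA. The PCR asks whether a stretch of the gene has been removed, and breakdown of the transporter protein cannot change that answer. Isolating villi would take more time and tissue to protect something that her extraction will discard anyway.

The ordinary genotyping precautions are enough. She should use a fresh slide for each mouse, and run a known recombined sample, a Cre-negative littermate and a no-template control. Some unrecombined product would be unsurprising, because scrapings include cells from beneath the epithelium. A deletion product of the expected size, absent from the negative controls, will confirm that recombination has occurred. She should scrape, freeze and extract as planned.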